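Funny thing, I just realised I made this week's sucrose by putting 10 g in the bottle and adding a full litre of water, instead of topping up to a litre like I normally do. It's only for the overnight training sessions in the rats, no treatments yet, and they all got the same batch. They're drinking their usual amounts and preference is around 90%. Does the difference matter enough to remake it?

No, keep using it. Ten grams of sucrose adds about 6 mL to the volume, so you made roughly 1,006 mL at 0.994% w/v instead of 1.000%. That is a relative difference of about 0.6%, comparable to the error in filling a one-litre measuring cylinder and far too small to change what the rats drink.

Their behaviour agrees, since usual intakes and a preference of around 90% are just what you want from training. They all had the same batch and no treatments have started, so there is no group comparison to bias either. These sessions count as normal, and you don't need to extend training or adjust any figures. A line in your notebook saying "10 g plus 1 L water" covers it.

For the next batch, go back to dissolving the 10 g in about 800 mL and topping up to a litre, simply so that the preparation matches your written method. You can switch straight over without reacclimatising them. The distinction only starts to matter with stronger solutions: 100 g added to a full litre, for example, gives about 9.4% instead of 10%.

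The only reason I'd remake this batch is age or cloudiness, because dilute sucrose grows microbes readily. Keep the stock in the fridge for no more than about a week, refill clean bottles for each session, and let it reach room temperature first so that it matches the water.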